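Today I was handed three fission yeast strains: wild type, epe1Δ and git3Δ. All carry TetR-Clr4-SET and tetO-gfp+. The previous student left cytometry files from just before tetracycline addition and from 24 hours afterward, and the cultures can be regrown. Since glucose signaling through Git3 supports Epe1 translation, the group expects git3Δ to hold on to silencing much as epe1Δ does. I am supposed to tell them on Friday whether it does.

I need to open the untreated files first. Although git3Δ lowers Epe1 and increases spreading at the mating-type boundary, it weakens silencing at this reporter before any drug is added. Bright cells tomorrow might never have been properly off. The evidence is limited and the cause unknown, so I'll measure the shift in our strain.

I'll fix the off gate at the 99th percentile of GFP-negative cells, then overlay whole distributions with silenced wild type and an unsilenced control. Where baselines match, as I expect for epe1Δ, retention is the final off fraction divided by the initial one, compared by doublings and hours.

If git3Δ is shifted, can I just divide anyway? No, because rescaling cell counts cannot give those cells wild-type starting chromatin. Friday's answer would be "initial silencing defect, inheritance unresolved," which does not mean memory is absent.

Should I find a distinct off peak, I could sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline. That would speak only for the subset.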